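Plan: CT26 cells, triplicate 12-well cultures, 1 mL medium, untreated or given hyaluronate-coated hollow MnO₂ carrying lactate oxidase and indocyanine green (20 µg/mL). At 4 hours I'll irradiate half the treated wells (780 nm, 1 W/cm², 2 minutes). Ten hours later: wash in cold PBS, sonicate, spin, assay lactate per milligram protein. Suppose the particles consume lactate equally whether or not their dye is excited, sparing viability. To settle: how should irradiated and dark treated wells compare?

If I follow one treated cell, it spends four hours taking up coated particles while lactate oxidase drains lactate and MnO₂ breaks down the resulting peroxide. Then it receives 120 J/cm² of light, and I wonder whether that could stress it enough to change its own lactate production.

Water and cells absorb very little at 780 nm, so in about 3 mm of medium I'd roughly estimate a degree or less of direct warming. The dye could add several degrees or more, depending on loading, along with some singlet oxygen. The cell might briefly speed up glycolysis, but it stays viable, and its medium returns to incubator temperature within tens of minutes. Its lactate pool turns over in minutes, so ten hours later that pulse is long gone. A difference would require lasting metabolic injury, which is possible, but nothing here suggests enough to rival continuous enzymatic consumption.

At harvest, the cell meets lactate-free PBS and starts exporting lactate. Cold slows that transport, and a quick wash should cost both groups a similar fraction. After sonication, carried-over oxidase could keep consuming lactate, but both groups received the same equally active particles. I'd keep the lysates cold and promptly deproteinise the lactate aliquot, mainly to avoid exaggerating the drop from untreated cells.

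I expect irradiated and dark treated wells to show about the same lactate per milligram protein, with both below untreated wells.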